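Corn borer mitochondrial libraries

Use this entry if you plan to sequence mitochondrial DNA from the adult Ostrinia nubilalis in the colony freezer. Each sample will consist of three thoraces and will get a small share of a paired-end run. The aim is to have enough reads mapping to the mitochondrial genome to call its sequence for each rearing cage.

A rushed preparation that stops at 6,000 × g puts the label "mitochondria" on a pellet rich in nuclear DNA. Complete all three spins, each for 10 minutes at 4 °C.

1. Grind the thoraces in 1 mL of chilled 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Sucrose supports the organelles osmotically, and EDTA restrains nucleases. Frozen tissue is fine.
2. Centrifuge at 1,000 × g and collect the liquid, leaving cuticle and other debris behind.
3. Centrifuge that liquid at 6,000 × g and **keep the supernatant**. Nuclear material settles here, possibly as whole nuclei or as released chromatin.
4. Centrifuge the supernatant at 13,000 × g. This step matters most, because the resulting pellet exceeds the previous one by hundreds of times in mitochondrial-to-nuclear ratio. Roughly one read in four will be mitochondrial, compared with fewer than one in a hundred from total DNA.
5. Extract the 13,000 × g pellet and submit its DNA for library preparation.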